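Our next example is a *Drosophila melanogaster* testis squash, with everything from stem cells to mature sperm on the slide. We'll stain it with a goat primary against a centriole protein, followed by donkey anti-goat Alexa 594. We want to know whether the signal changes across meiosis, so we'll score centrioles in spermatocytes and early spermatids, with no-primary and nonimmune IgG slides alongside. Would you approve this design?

You see fluorescence wherever the secondary binds, with or without a primary underneath. In mature fly sperm, most goat and donkey IgG conjugates bind the centriolar region unaided, so there you would choose chicken IgY or alpaca VHH and read your controls on the sperm.

But look at which cells we're scoring. Donkey anti-goat leaves spermatocyte and early spermatid centrioles unlabeled, even when it marks mature sperm nearby. Those sperm never enter our measurement. Approve the design, read the usual controls at the stages being scored, and carry on.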